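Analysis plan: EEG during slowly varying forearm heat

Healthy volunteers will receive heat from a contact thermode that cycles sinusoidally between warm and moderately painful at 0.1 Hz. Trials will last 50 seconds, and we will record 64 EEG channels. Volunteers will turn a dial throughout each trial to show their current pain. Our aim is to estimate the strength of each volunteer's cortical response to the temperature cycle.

**Primary outcome.** We will measure the response at 0.1 Hz alone. Continuous rating can create peaks at 0.2 and 0.3 Hz with little effect on the fundamental, so a conventional sum over harmonics could count dial use as a response to heat.

**Added control.** Every volunteer will also receive identical heat without rating. We will contrast the conditions separately at the fundamental and at each harmonic. A harmonic will qualify as an additional outcome only if it persists without rating, and only those runs will supply its estimate. Because there is little evidence on whether rating always spares the fundamental, we will report that contrast too.

**Preprocessing.** The high-pass cutoff will be 0.01 Hz. We will use an average reference and a fixed cluster comprising Cz and its neighbors. Waveforms will be inspected for short evoked deflections, which can pass for an oscillation when they recur each cycle. Both conditions will then undergo the same removal:

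1. A 0.5-second moving mean will turn the trial, s0, into s1.
2. A 2-second median filter and then a Gaussian filter (1-second full width at half maximum) will turn s1 into s2.
3. The signal analyzed will be s0 − s1 + s2.

Any windows adjusted to fit the deflections will remain well under one cycle.

**Quantification.** Each trial's five complete cycles will be Fourier transformed without padding, giving 0.02 Hz bins. With L(f) denoting log power averaged over trials, the individual score will be L(0.10) − [L(0.08) + L(0.12)]/2. Intertrial coherence will be |mean(exp(iφ))|, where φ is each trial's phase at 0.1 Hz.

**Decision rule.** We expect painful heat to give a clear fundamental. Nevertheless, before relating scores to individual characteristics, we will require that they exceed zero across volunteers and that coherence exceed the level obtained from random phases with matching trial counts. If either test fails, we will report no reliable response and will not promote a harmonic to primary outcome.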